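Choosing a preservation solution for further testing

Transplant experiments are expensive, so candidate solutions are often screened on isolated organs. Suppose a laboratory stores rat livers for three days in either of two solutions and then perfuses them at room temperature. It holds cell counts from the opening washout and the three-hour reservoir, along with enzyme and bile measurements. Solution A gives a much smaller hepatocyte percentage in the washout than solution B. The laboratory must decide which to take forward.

The decision depends on ranking injury correctly, and the washout cannot be trusted to do that. A moderately injured liver releases many intact hepatocytes immediately, whereas a severely injured one yields them later. Its opening percentage can be nearly an order of magnitude lower. Choosing A on this basis could therefore advance the more damaging solution.

Base the comparison on the mixed reservoir, which has collected cells throughout recirculation. Confirm that all runs had the same duration and pressure limits and were sampled before any fresh flush. For each liver, calculate 100 × hepatocytes / all intact nucleated cells, then compare the group means and their spread. Inspect absolute counts too, because injured livers shed fewer leukocytes, which itself raises the hepatocyte percentage.

Favor the solution with the lower reservoir percentage, provided it also gives less aspartate aminotransferase release and more bile. If these measures disagree, leave the choice open. The score has only limited support in rats, and it does not establish that any graft would survive transplantation.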